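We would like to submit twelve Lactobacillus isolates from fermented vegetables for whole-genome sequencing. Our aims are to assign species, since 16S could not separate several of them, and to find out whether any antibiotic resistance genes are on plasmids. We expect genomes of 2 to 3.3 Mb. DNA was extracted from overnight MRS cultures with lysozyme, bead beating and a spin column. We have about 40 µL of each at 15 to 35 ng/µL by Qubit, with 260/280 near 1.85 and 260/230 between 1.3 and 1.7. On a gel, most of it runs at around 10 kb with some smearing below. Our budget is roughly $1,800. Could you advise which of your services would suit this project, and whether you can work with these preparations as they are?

We recommend Oxford Nanopore long-read sequencing, with Illumina polishing if the budget allows. Short reads alone would assign species, but often cannot place resistance genes on plasmids. Your preparations are probably usable after cleanup, although fresh extractions would give a better chance of closed genomes.

1. Clean up the existing DNA with magnetic beads, as the low 260/230 suggests salt or carbohydrate carryover. Your 600 to 1,400 ng should suffice for native barcoding, though the weakest samples leave little margin. Avoid stringent size selection, which can remove small plasmids.
2. If you can regrow the isolates, extract from late exponential cultures without bead beating, which probably caused the shearing. Wash the cells, digest with 20 mg/mL lysozyme plus mutanolysin for an hour at 37°C, and use a high molecular weight kit. Aim for 1 µg, mostly above 20 kb, with 260/230 near 2.0.
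3. Request 50 to 100-fold coverage, assembly, species assignment by average nucleotide identity to type strains (about 95 to 96%), and resistance gene screening.

Your $150 per isolate is generally realistic for long reads, subject to a quote. If adding Illumina exceeds it, reserve that for isolates with resistance hits, using your current DNA.

Please send the gel image and individual readings, and tell us whether you can re-extract. If not, we would proceed with cleanup and repeat only unresolved isolates.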